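RNA end sequencing is meant to show where a molecule was cut. One version captures only ends carrying a single phosphate. In a mutant soil bacterium, some cuts leave no phosphate there, and become visible only after an unidentified activity nibbles away two more letters. The map shows almost nothing at the true site.

Any method that gathers molecules by a chemical handle has this weakness: its picture of the whole is drawn from those offering the right grip.

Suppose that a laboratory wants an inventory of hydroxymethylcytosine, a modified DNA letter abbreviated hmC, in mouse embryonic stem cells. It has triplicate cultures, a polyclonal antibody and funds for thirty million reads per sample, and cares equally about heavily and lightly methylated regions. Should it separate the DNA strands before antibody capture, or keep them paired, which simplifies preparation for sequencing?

Again, a complete census depends on one means of capture, and the quarry comes in several forms. Where RNA ends differ in their phosphate, hmC sites differ in the cytosine on the other strand, which may be plain, methylated or hydroxymethylated. Regions dominated by a poorly captured form would appear falsely bare.

For reasons unknown, at least one polyclonal binds hmC well with either modified partner, but barely with a plain one, even at high doses. It also largely ignores DNA that is merely methylated, so it passes the customary specificity test. The evidence comes from short synthetic DNA, but such an antibody would probably shortchange lightly methylated regions of a genome.

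The RNA problem calls for a different capture method. Here the antibody can stay, because the troublesome difference disappears when the strands part. The laboratory should fully denature its DNA before capture and run a nonspecific IgG antibody alongside to gauge background, accepting that its inventory won't say what each hmC was paired with.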